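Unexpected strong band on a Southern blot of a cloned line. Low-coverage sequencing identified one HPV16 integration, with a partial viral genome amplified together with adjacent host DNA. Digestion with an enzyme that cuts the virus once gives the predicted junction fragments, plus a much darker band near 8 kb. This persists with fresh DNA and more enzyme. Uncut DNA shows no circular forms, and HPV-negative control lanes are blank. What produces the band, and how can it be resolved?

The band is most likely unit-length HPV16, 7.9 kb, released from a head-to-tail tandem array that coexists with your mapped virus-host array. A single cutter cuts each repeat at the same position, so all the internal copies pile into one dark band. Its persistence argues against partial digestion, and the uncut lane argues against episomes. The array could lie within the known integration or at a second site that sequencing missed. Its two single-copy junctions are easily lost at low coverage, especially in repetitive DNA, whereas amplified ones are readily called.

The other possibility is that the partial genome and its adjacent host DNA form a repeat that happens to be about 8 kb. To distinguish these, reprobe with a viral region absent from the partial genome, then with the amplified host flank. A full-length array lights up with the first, and a virus-host repeat with the second. Check your existing reads too, since coverage across the supposedly missing viral region would reveal additional copies.

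Next, digest about 10 µg of DNA with a different single cutter, and another aliquot with an enzyme that does not cut HPV16, such as HindIII. A viral array will give 7.9 kb again with the single cutter and a very large fragment with the noncutter. Pulsed-field electrophoresis of DNA prepared in agarose plugs will resolve that fragment, and failure to hybridize with the known flanks would point to a second locus.

The mapped array probably holds a minority of the copies. Estimate its count as total copies times the junction bands' share of the signal, using a viral probe common to both arrays. Check this by fiber-FISH with differently colored viral and flanking probes, including fibers with only viral signal.

To locate the new array, use metaphase FISH with HPV16 and a probe for the known site, though nearby arrays can merge into one spot. Long-read sequencing, looking for reads that run from the array into unique host DNA, is the best way to get the junctions. Deep HPV capture sequencing is cheaper but may still fail in repeats.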